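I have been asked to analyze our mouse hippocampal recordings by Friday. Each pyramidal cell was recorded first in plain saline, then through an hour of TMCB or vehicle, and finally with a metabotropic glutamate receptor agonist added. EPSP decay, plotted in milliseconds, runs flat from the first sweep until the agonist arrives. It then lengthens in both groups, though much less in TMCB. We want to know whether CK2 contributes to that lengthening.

I would distrust this comparison if the CK2 inhibitor had slowed decay itself, which can happen independently of SK channels. Normalizing would then disguise a ceiling as a block, and I would need to measure apamin-sensitive current. Labs differ on this effect, so the raw wash-in is the thing to check.

Ours is flat, which means TMCB left room for a response. I will divide each cell's agonist time constant by its baseline value and compare groups with confidence intervals. A reliably smaller ratio in TMCB supports a CK2 contribution.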